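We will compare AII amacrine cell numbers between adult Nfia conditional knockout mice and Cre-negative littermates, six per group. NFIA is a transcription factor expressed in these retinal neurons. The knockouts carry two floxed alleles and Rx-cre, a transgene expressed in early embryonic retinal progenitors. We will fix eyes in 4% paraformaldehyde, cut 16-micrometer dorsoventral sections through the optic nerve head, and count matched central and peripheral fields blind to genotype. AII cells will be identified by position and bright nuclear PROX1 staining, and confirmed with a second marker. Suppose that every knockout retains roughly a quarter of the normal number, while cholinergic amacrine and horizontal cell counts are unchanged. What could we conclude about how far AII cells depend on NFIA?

A loss of three quarters of AII cells, with two other populations preserved, would indicate a strong and fairly selective requirement for NFIA. The harder question is whether the remaining quarter developed without it.

Loss of NFIA could lower PROX1 expression and hide cells that are still present. Agreement with a second marker makes a purely staining-related explanation unlikely, although adult counts cannot distinguish failed production, altered fate and later death. Changes in retinal growth or nuclear size could also distort section counts. A fourfold difference is too large for modest geometric effects, however, and general expansion would dilute cholinergic and horizontal cells too.

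The history of the progenitors matters more. Cre must delete both alleles in each lineage while the retina is growing, and Rx-cre need not act in every cell. A progenitor that escapes keeps dividing and passes functional Nfia to its descendants. If AII cells absolutely require NFIA, every one found in the adult will come from such a lineage. Escape in about a quarter of progenitors could produce the whole result, and less might suffice if those cells compete better or if reduced feedback from neighbors favors the AII fate.

Finding the same fraction in all six knockouts would not exclude this, because a transgene can be reproducibly incomplete. Nor would efficient deletion in whole retina, since AII cells are a tiny minority and the survivors are precisely those selected for escape. Patches of survivors would be suggestive, but only their own NFIA status separates the explanations.

The supportable conclusion is that at least about three quarters of AII cells depend on NFIA to arise, persist or keep their identity, and dependence may be complete. Escape from deletion is a substantial risk, so co-stain the remaining AII cells for NFIA beside littermate controls. Uniformly positive survivors would favor an essentially absolute requirement, whereas convincingly negative ones would show that some AII cells can exist without it.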